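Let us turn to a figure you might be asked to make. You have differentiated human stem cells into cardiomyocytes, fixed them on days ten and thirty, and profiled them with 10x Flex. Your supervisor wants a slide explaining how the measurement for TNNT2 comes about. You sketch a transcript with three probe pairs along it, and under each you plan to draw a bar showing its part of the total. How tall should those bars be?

You cannot know until you look. Most of us would draw similar heights, yet probes on one transcript can differ more than a hundredfold. Even for an abundant gene, one bar may hold nearly everything.

So open the raw probe-by-barcode matrix, keep the real cells, and pool both days. Take the mean for every probe, counting the zeros. Divide each mean by the sum of that gene's probe means, and you have your bar heights. Check that the tallest really comes from cardiomyocytes, because a strong signal can be off-target.

Now suppose your next slide compares genes. One carried by a single probe could look threefold lower than one carried by three, and dividing both by three changes nothing. Instead, divide each probe's mean by its gene's highest, remove those under 0.2, average the survivors per cell, and normalize. Don't be surprised to lose about one probe in three.

That threshold is a rule of thumb, so try 0.1 and 0.3 too. Better accuracy has not been demonstrated, which is why you show the ordinary sums alongside.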